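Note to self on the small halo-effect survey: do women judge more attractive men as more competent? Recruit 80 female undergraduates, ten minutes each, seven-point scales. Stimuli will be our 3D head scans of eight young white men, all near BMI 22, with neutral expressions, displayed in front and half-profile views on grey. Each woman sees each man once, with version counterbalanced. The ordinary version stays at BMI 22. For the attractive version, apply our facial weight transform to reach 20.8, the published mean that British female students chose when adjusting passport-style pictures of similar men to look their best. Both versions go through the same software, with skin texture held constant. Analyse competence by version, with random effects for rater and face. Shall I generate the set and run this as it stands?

Both versions go through the same software with texture fixed, so processing artefacts shouldn't distinguish them much. Counterbalancing handles identity, and seeing each man once hides the comparison. Eight faces limits generalisation, but I can accept that in a small survey, provided the attractive versions really are more attractive.

If I take facial weight far down, the men look gaunt, and if I take it far up, they lose definition. Between those lies a rounded peak, where small changes buy little. Even if 20.8 is exactly that peak, my ordinary men are already close to it. The difference is 1.2 BMI units, or about 4 kg at an assumed height of 1.8 m. A woman moving a slider can express a preference that fine, but mine will see each face once and use a seven-point scale.

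Do I even know where the peak is for my stimuli? The raters and men are similar, but 20.8 came from passport-style pictures. My rendered scans include a half-profile, which reveals cheek and jaw depth differently, and my transform may not match the original in shape change per BMI unit. If the optimum here is lower, I gain something. If it is around 21.4, my versions straddle it and could tie, and above that the contrast could reverse. I can't tell which applies.

As written, I analyse only competence, so a null could mean either no halo or no attractiveness difference. More raters wouldn't resolve that ambiguity.

I'm confident I shouldn't run it as it stands, although a failed manipulation is only a risk. I'll first have separate women rate the attractiveness of these heads, in the actual display, at several BMIs from about 19 to 27. Then I'll generate the final pair from the best-rated level and a clearly less attractive but still ordinary one.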